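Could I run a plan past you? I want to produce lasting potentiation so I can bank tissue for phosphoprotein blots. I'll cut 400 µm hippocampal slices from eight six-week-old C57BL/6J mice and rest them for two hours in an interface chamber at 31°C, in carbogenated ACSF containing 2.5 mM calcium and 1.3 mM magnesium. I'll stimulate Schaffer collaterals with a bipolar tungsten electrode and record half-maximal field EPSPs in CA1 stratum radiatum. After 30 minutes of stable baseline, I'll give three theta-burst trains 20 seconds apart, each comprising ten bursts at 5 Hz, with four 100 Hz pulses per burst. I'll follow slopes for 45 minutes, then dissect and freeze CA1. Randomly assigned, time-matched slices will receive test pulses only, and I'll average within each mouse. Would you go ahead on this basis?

What ends up on your blots depends first on whether the slices potentiate, and your conditions favor that. Slicing disturbs phosphorylation, but two hours at 31°C in an interface chamber allows substantial recovery, and any remaining disturbance is shared by the time-matched controls. Your calcium and magnesium concentrations suit NMDA receptor-dependent induction, and a half-maximal response leaves room for growth. Intact inhibition should not be an obstacle, because bursts arriving 200 milliseconds apart exploit a temporary weakening of it.

I considered whether the stimulation might be excessive or the effect too brief. Three trains deliver 120 pulses, a conventional dose that should give potentiation lasting well beyond your recording. Forty-five minutes will not demonstrate a late, protein synthesis-dependent phase, but your aim does not require that. You will also have the slopes from each slice, so you will know its state just before collection.

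The phosphate signal could then fade or be diluted. Some induction-related phosphorylation will have subsided by 45 minutes, which is appropriate for tissue meant to represent established potentiation. Dissected CA1 also includes unstimulated synapses, cell bodies and glia, so local changes will look smaller in a lysate. That limits what an unchanged band can tell you, but isolating CA1 already removes much of the irrelevant tissue. Kinases and phosphatases remain active during dissection, yet both groups get the same handling, and freezing then arrests turnover. Electrode damage and test pulses are likewise matched, leaving theta-burst stimulation as the systematic difference between groups.

I would go ahead as planned. I am fairly confident that this will produce lasting potentiation and suitably controlled tissue for banking. The remaining risk is that changes at particular phosphorylation sites will be too small or brief to detect in whole CA1 at this time point, and nothing you describe makes that a reason to alter the protocol.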